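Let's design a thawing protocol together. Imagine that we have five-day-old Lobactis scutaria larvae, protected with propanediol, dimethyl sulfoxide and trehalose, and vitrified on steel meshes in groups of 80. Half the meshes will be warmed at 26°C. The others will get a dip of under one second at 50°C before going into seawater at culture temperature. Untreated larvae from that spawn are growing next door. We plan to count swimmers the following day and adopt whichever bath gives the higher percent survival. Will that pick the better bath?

Notice that 80 larvae share each mesh, so we cannot trace a swimmer back to the larva it came from. Our percentage quietly assumes one swimmer for each surviving larva. But these larvae come back much smaller than they went in, while looking and swimming perfectly well. Expect about a third of normal volume from the 26°C bath, and still only about half from the brief hot dip. Warmer thawing does not get rid of the loss.

The likely reason is that larvae crack and the pieces swim away. If so, a bath could win our contest by breaking more larvae. And you can't take comfort from counting fewer than 80, because deaths can offset the extra pieces.

So here is what you do. Wait 24 hours after warming. For each bath, count the bodies that have a normal shape and swim directionally, and ignore the stationary ones, the spinners and the irregular scraps. The small swimmers will pass, which is why the next step matters most.

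Photograph swimmers from both baths, and the untreated larvae at the same age, with a stage micrometer. Use a shallow well and get the meniscus flat. Fit an ellipse to each outline, call half the major axis b and half the minor axis c, and compute four thirds times π times b squared times c. Plot three histograms and compare the medians. Don't settle for length, since seventy percent of the length can mean a third of the volume.

Now, a small swimmer could also be one larva that has shrunk, so you may not turn those volumes into a correction for the count. To see whether a bath gives double counts, vitrify larvae one at a time, warm them in that bath and recover them in separate wells. More than one swimmer in a well at 24 hours shows splitting.

Then choose your bath with two numbers in front of you for each: swimmers recovered per larva loaded, and median volume relative to controls.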